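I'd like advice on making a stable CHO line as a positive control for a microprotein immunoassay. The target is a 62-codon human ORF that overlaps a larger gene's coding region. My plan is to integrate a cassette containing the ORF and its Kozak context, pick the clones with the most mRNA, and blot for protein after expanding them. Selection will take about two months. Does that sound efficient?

I would change the cassette and move the blot to the first week. Selecting on RNA could leave you with two months' work and no antigen. The precedent is SEP53BP1 in transiently transfected HEK293T cells, where an ORF-only plasmid is well transcribed but gives no detectable microprotein. Including the natural leader produces protein, and eliminating that leader's AUGs improves the yield.

Begin with the equivalent design. Take your transcript's sequence from its 5′ end through the small ORF, and turn every AUG ahead of the microprotein's start into GCG. Keep the whole stretch, as partial leaders are weaker for SEP53BP1 and unrelated ones don't help.

A different ORF, CHO cells and stable integration all go beyond the established result, so check early. Transfect this cassette, your original and empty vector into CHO cells, with matching 3′ ends, and assay transcript and protein. Authenticate the band with a start-codon mutant, then blot again in the selected pools.

Unless the original already expresses well, take the leader cassette forward, and choose your final clones by protein level.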